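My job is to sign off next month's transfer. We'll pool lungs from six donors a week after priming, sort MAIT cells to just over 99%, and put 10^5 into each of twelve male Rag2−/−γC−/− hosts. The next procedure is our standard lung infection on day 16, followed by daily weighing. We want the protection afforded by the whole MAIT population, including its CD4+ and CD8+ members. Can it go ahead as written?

I'm seeding an empty compartment with a small inoculum and letting it fill. What comes out of that kind of expansion needn't resemble what went in. Our fraction of a percent of conventional T cells could be near one in ten by challenge, and we might overstate MAIT protection.

My instinct is to reject anti-CD4 and anti-CD8 because they'd also bind cells we want. Yet that again predicts the final population from its starting properties. Having the target doesn't establish that a subset will be missing after expansion.

For this transfer, the known outcome is that a short early course clears conventional T cells, while lung MAIT cells reach much the same frequency and keep approximately their normal CD4+, CD8+ and double-negative shares. I couldn't have deduced that, and it has no established explanation.

I'll sign once we've added 0.1 mg of each antibody intraperitoneally on days 2 and 5, with nothing afterwards. Day 16 can stay. I also want antibody-only hosts, and a small pilot counting each subset with and without treatment.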